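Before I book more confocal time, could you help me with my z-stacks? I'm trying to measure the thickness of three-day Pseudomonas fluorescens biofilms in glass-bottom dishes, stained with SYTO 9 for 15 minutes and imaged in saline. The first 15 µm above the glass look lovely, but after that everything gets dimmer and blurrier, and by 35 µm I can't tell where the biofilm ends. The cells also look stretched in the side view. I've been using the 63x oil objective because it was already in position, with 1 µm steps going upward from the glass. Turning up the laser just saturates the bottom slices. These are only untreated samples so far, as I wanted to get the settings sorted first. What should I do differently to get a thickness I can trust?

Switch to a water immersion objective, ideally 40x or 63x with NA around 1.2. Focusing an oil lens into saline causes spherical aberration, which explains the fading, blur and stretching.

Set the correction collar for your glass, usually 0.17 mm, and use a pinhole of 1 Airy unit with 0.5 µm steps. Start just below the glass surface and finish 10 µm beyond the last cells. If needed, ramp laser power with depth. Should deep cells be sharp but cluster centres dim, stain for 30 minutes. Measure at least five random fields per dish, and let fluorescent beads settle on a spare biofilm to confirm its top.

If only oil is available, multiply depths by roughly 0.85, treating them as minimum thicknesses wherever the top is unclear.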